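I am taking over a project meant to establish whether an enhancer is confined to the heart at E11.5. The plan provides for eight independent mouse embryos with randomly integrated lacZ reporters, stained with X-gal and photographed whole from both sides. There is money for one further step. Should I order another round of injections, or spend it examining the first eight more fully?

Too few embryos is the obvious fear, but eight gives reasonable room to find the three in agreement that convention requires.

What bothers me is that "confined" makes a claim about places I can barely see. A tissue's own colour can disguise a dye, and a prominent patch nearby can take the credit for it. More specimens viewed the same way would share the blind spot.

Here that means the liver, whose staining can slip past whole-mount scoring, probably because it is rich in blood and pressed beneath the heart. I could end up certifying a heart-and-liver enhancer as heart-specific.

I will spend the money on sectioning the heart-positive embryos, including the cleanest-looking ones. The order will specify embedding without xylene, since that solvent can remove the blue product, and 5 µm sections through both organs. I will check that the heart stain survived, then look for blue liver cells on at least two sections per embryo, against a nontransgenic control. Only then will I make the liver call.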